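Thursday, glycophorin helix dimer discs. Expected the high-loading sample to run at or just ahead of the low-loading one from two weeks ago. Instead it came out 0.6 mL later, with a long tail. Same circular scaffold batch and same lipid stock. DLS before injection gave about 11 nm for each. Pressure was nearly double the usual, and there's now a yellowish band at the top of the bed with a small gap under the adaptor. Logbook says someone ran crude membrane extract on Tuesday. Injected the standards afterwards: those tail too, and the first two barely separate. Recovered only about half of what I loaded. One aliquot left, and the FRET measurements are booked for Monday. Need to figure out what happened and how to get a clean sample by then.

Tuesday's extract almost certainly fouled the column and compressed the bed. The standards tail too and DLS was normal, so my discs are probably fine. The last aliquot stays off that column.

1. Today I'll borrow a Superdex 200 Increase and check it with standards.
2. Failing that, I'll replace the top filter, clean with 0.5 M NaOH at low flow per the manual, re-equilibrate and lower the adaptor. Pressure and standards must both recover.
3. On Friday I'll test spare empty discs, then spin and run half the aliquot, keeping the peak at 4 °C.

If no column passes, I'll spin at 100,000 g for 20 minutes, recheck DLS and use the supernatant, treating the low-loading sample identically and the FRET as provisional. Thursday's fractions may contain extract, so they're out.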